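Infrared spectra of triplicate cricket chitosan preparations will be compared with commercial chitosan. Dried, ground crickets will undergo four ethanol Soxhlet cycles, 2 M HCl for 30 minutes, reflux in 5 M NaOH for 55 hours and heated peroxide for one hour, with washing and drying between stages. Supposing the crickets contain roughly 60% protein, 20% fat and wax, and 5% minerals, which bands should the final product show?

The product should show the usual chitosan bands and closely match the commercial sample. Expect a broad O–H and N–H stretch at about 3200–3500 cm⁻¹, modest C–H stretches near 2920 and 2875 cm⁻¹, a weak residual amide I band near 1650 cm⁻¹ and the primary amine bend near 1590 cm⁻¹. Smaller bands should appear near 1420 and 1375 cm⁻¹ for C–H bending and 1320 cm⁻¹ for amide III. The sugar backbone should give the C–O–C bridge stretch near 1150 cm⁻¹, strong C–O stretches near 1070 and 1030 cm⁻¹, and the β-linkage band near 895 cm⁻¹.

The acid dissolves the minerals, the long alkaline reflux hydrolyses protein and deacetylates the chitin, and the peroxide bleaches pigment. Chitin's strong amide II band near 1555 cm⁻¹ should therefore largely give way to the amine bend. Amide I intensity may differ somewhat from the commercial sample, according to the degree of deacetylation.

Four Soxhlet cycles may leave some fat and wax, but to shield the powder that coating would have to survive 55 hours in boiling 5 M NaOH. Under those conditions waxes melt, fats and wax esters saponify, and the resulting soaps help disperse the remaining hydrocarbons for removal in the washes. Any early delay in wetting is small against that treatment time. All three preparations should read as chitosan, with no appreciable lipid ester band near 1740 cm⁻¹.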